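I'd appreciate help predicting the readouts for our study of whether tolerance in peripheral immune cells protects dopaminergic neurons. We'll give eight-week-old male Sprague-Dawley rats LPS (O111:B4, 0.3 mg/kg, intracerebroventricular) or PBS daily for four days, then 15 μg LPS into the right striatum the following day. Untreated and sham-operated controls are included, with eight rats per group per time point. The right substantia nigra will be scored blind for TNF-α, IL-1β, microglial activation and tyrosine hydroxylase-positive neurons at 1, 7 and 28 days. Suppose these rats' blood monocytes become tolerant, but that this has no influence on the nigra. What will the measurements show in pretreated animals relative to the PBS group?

If monocyte tolerance has no influence on the nigra, the groups should match only if pretreatment has no other way of affecting it. The intracerebroventricular route provides a direct one. For a rat of roughly 280 g, 0.3 mg/kg is about 85 μg per day, so each of the four doses puts five to six times the striatal challenge into the cerebrospinal fluid. Even a small fraction reaching the striatum and midbrain would stimulate resident microglia. Escape into blood could make monocytes tolerant, but the brain is exposed first.

One consequence is tolerance in the microglia themselves. Repeated strong TLR4 stimulation, ending only a day before challenge, favours a reduced cytokine response, particularly for TNF-α. This could imitate the proposed peripheral protection without any contribution from monocytes.

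The other is inflammation or injury already present at challenge. At this dose, marked neuroinflammation and sickness are likely, and deaths are possible. Microglia can look activated while responding weakly to fresh LPS, IL-1β may remain elevated, and tyrosine hydroxylase staining may already be reduced. This could offset or reverse any protection, and neither untreated nor sham controls would isolate it.

The pretreated animals should therefore differ from the PBS group despite the supposition. The likeliest pattern is a smaller challenge-induced TNF-α rise, and less reliably a smaller IL-1β rise, at days 1 and 7, against a background of microglia already activated by day 1. Neuron counts at 7 and 28 days could show sparing from central tolerance or extra loss from the cumulative dose, and that balance needs measurement. Neither outcome would establish a role for peripheral cells. Pretreatment should instead be intraperitoneal, with a pretreatment-only group, after checking whether the stated route is an error. Because systemic LPS can also condition microglia, transferring tolerant monocytes into naive rats would be the more specific test.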